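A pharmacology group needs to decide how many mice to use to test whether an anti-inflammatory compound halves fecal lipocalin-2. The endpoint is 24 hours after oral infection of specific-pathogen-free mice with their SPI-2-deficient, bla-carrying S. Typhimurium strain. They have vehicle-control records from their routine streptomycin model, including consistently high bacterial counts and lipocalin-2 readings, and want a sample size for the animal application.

Most people would put the historical variance straight into a power calculation. First consider how each reading arises.

Write lipocalin-2 as L = B + I, where B is baseline and I is the infection-induced contribution. A compound removing a fraction f of I gives a treated-to-control ratio of 1 − fI/(B + I). As I approaches zero, that ratio approaches one, however effective the compound is.

High counts and intact SPI-1 do not ensure a large I. With SPI-2 mutants, streptomycin can leave a microbiota in which day-one inflammation barely develops. Ampicillin leaves a different community and can make L roughly 100 times larger.

Therefore, confirm the strain's resistance, gavage 20 mg ampicillin sodium salt in 50 µL sterile water, and infect with 5 × 10^7 CFU 24 hours later. Because the evidence is narrow, pilot locally, looking for low baselines, day-one values well over 200 ng/g and histological colitis.

From that pilot, estimate the standard deviation s of log10 L. For 80% power at two-sided 5% significance, n ≈ 16s²/(log10 2)² per arm. Pretreat both arms identically.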